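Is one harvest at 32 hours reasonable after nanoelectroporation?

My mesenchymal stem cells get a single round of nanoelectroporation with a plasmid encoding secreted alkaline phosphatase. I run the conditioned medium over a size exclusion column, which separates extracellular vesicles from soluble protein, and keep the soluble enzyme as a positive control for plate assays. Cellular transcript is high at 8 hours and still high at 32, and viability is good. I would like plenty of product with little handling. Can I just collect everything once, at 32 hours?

Yes, a single collection suits your purpose.

Late harvesting becomes a problem after this treatment when the product is mRNA inside vesicles. That cargo can peak at around 8 hours, before particle release does, and fall quickly even though the cells still contain plenty of transcript. Later vesicles then dilute the well-loaded ones. People making those preparations need to measure copies and particles in short intervals from the pulse to choose a stopping time.

You are keeping the soluble enzyme. It leaves through the ordinary ER and Golgi secretory pathway, so its output does not depend on mRNA being packed into extracellular vesicles. Healthy cells keep secreting it while they translate the transcript, and this enzyme is stable enough to accumulate in culture medium. Sustained expression is therefore a good reason for you to wait.

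Leave the medium on for the 32 hours, spin out cells and debris, and run your column as usual. Assay the fractions for activity, using medium from cells without plasmid as the background, then pool the active ones and freeze aliquots.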